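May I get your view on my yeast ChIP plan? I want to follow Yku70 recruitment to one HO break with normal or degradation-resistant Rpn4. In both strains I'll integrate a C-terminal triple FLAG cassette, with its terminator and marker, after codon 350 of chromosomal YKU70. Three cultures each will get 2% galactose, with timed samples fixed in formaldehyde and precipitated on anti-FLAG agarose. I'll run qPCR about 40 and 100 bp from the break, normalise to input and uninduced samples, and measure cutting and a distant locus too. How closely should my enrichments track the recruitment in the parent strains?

The enrichments can represent the parent strains only if the tagged protein binds DNA ends as native Yku70 does. A small tag at the true C terminus can affect some Ku functions, but would usually leave end binding measurable. Here the position matters much more. Yku70 has 602 residues, so inserting a tag and terminator after codon 350 removes about 250 residues, roughly 40% of the protein, from the chromosomal copy.

For that to be harmless, the missing region would have to be a dispensable tail. It instead includes part of the central DNA-binding barrel and the C-terminal arm that embraces Yku80. Ku loads onto ends as a ring built from both subunits, so the fragment is very unlikely to form a functional heterodimer and may also be unstable. Both tagged strains should behave much like yku70 deletion mutants, with defective end joining, short telomeres and faster resection.

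Using the same construct in both strains does not cancel the error, because any effect of Rpn4 on recruitment needs a protein that can be recruited. Input and uninduced normalisation correct for available DNA and background, while the cutting and distant-locus controls could look entirely satisfactory. Two flat curves could then be misread as showing that Rpn4 has no effect.

The enrichments should therefore track the parents poorly or not at all, most likely remaining near background at both 40 and 100 bp in both strains. The cassette should be moved to immediately before the native stop codon, with a flexible linker. Before ChIP, each strain should be checked for full-length protein by western blot and for end joining against its untagged parent and a yku70 deletion. If the full-length fusion is impaired, an N-terminal tag or an antibody against native Ku is the alternative.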